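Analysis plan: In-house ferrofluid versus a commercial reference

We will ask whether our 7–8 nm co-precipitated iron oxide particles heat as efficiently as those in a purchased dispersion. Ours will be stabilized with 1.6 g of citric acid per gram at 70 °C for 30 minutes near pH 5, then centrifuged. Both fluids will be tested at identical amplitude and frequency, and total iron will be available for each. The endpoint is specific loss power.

Total iron would handicap our particles, because this treatment often leaves roughly half of it nonmagnetic. The purchased fluid may or may not share that shortfall, so both will undergo magnetometry at 250 K up to 5.5 T.

Each water-corrected high-field line will be extrapolated to its zero-field moment, m₀. Magnetic oxide concentration will be c = m₀/(σ × aliquot volume). We will declare each assumed core magnetization σ, using 50 A·m²/kg for ours, and check 0.7c against assayed iron. The benchmark will be decided on power/(c × heated volume).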